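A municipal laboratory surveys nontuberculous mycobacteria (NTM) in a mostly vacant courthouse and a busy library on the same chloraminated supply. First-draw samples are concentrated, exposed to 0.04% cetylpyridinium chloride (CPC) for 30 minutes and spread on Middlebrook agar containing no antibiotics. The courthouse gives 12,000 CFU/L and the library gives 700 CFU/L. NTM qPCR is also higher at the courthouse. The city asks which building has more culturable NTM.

**Question 1. Do the two measurements together establish that the courthouse has more?**

They do not. CPC kills only a portion of the other microbes, so water with a heavy background can produce plates dominated by them. NTM may then make up less than 10% of colonies, although 75% or more is a reasonable expectation in cleaner water. Standing water can favor both groups, so a strong qPCR signal is entirely compatible with a plate of non-NTM colonies.

**Question 2. What should the laboratory do before answering?**

It should collect first-draw and fully flushed water and measure disinfectant residual and heterotrophic plate counts alongside NTM. Several thousand heterotrophic CFU/mL is a warning, though no threshold has been validated. Suspect samples should be plated at several volumes to obtain 1–300 colonies per plate, with a parallel antibiotic-containing medium whose recovery is checked.

The decisive step is identification. Staff should choose at least 10% of colonies at random and use MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Scarce NTM call for more picks, because none among n still permits a share near 3/n. They should keep separate totals for NTM, other organisms, unidentified isolates and failed subcultures, and examine unidentified isolates by acid-fast staining or sequencing. For each sample individually, adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

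**Question 3. Suppose the NTM fractions were 0.03 at the courthouse and 0.90 at the library. What should the city be told?**

The adjusted counts would be 360 and 630 CFU/L, reversing the apparent order. The report should give presumptive counts, adjusted counts, numbers analyzed and qPCR results. It should also flag the courthouse culture as compromised. Competitors can mask NTM, CPC kills some, and qPCR includes dead cells, so the courthouse could not be declared low in NTM.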